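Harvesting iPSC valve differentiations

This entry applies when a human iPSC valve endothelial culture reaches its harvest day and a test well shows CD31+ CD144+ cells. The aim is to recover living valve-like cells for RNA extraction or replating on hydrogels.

1. Stain for viability, CD144, LEPR and CLDN5, because CD31 and CD144 alone also capture vascular endothelium.
2. Use extracellular-epitope antibodies and a live vascular control, because antibodies to CLDN5's tail miss intact cells.
3. Collect live CD144+ LEPR+ CLDN5− singlets, which are enriched for endocardium, both valve and chamber.
4. Divert CLDN5+ cells to another tube, since they are vascular.
5. Never select on NPR3, as this chamber marker misses valve endothelium.
6. Pilot each line, checking ADGRG6 enrichment and PDGFB depletion by qPCR, because this sort has had limited validation.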